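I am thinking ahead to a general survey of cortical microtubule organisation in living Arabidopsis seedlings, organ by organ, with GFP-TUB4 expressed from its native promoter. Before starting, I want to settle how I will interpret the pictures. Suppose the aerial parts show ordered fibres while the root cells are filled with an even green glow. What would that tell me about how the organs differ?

It would tell me about my reporter. This fusion is known to label shoot microtubules and remain cytosolic in roots, so I couldn't conclude that root cells have fewer arrays. The pattern recurs in independent lines, which makes screening more transformants a poor use of time.

I can confirm the interpretation by staining sibling roots for tubulin. Intact arrays alongside diffuse GFP would point to poor incorporation. Barely any GFP would send me looking at expression instead.

For the live survey, what I need is alanine in place of Thr166, which gives strong root labelling. Phosphorylation probably keeps the normal fusion out of root microtubules, but the improvement holds whatever the explanation. It applies to N-terminally tagged TUB4 in Columbia with the endogenous tubulins present, so I'll stay within that design.

I'll compare root growth and twisting with untransformed seedlings and cross-check any rates with another marker. The survey will use GFP-TUB4 T166A under the TUB4 promoter, inspected in every organ I intend to score.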